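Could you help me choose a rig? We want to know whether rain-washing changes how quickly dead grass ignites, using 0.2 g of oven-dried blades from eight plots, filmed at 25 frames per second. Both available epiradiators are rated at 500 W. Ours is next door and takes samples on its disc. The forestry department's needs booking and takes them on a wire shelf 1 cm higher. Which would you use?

Consider how long the event will last compared with the act of starting it. When a stimulus is strong enough to make every sample respond while it is still being positioned, quick and slow samples get the same score. Whatever separates them never reaches the record.

Your blades are thin and dry, so they need very little heat, and the disc delivers it rapidly. Washed and unwashed grass could both read close to zero, and you would conclude that rain does nothing.

Book the forestry rig. Fine grass touching a 500 W disc can ignite instantly, and you need gentler heating to have a delay to compare. Use 2-mm mesh for the shelf, and check with a thermocouple that it sits at 370–400 °C when empty. With leaves cut to 2 cm, expect roughly 1–4 s, though these settings have had little testing. Try both treatments first, raising the shelf if either flames on arrival and lowering it if either only smoulders. Then hold that height for all eight plots.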